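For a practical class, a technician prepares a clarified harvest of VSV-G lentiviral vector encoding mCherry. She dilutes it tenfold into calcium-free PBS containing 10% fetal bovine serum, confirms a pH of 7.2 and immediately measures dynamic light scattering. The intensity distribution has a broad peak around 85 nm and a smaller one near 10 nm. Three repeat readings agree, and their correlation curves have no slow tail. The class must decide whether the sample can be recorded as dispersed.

**Question 1. When would a VSV-G vector fail to appear as separate particles, and does that apply here?**

These vectors can self-aggregate when little serum protein is available per virion, as happens after purification into plain PBS. The main peak then often lies near 400-500 nm, even at neutral pH without calcium. This harvest, however, was diluted tenfold into 10% serum. That lowered the virus concentration while keeping protein plentiful, which is the condition that disperses the vector. A different aggregate, near 200 nm, can form with serum and calcium above about pH 7.4, but a fresh sample at pH 7.2 in calcium-free diluent does not meet those conditions. The ordinary reading applies.

**Question 2. How should the class work through the data?**

They should first check that the repeats agree and that the correlation curves decay cleanly, as these do. They should then run the routine diluent and mock-harvest blanks at the same attenuation and measurement position. Finally, they should assign the peaks. The one near 10 nm is free serum protein. The broad one falls in the approximate 60-100 nm range expected for dispersed vector together with serum particles, which appear near 60 nm. Large objects scatter very strongly, so a substantial population of clusters would have shown up as a larger peak or a slow tail. Neither is present, and there is no reason to add a serum titration or antibody capture.

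**Question 3. What belongs in the record?**

The class should write that the sample is dispersed, with a main intensity peak near 85 nm and no detectable large aggregates. They should include the dilution, serum content, pH and time before measurement, since the result describes the vector under those conditions. Because serum contributes to the peak, 85 nm describes the mixture and should not be quoted as an exact virion diameter.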